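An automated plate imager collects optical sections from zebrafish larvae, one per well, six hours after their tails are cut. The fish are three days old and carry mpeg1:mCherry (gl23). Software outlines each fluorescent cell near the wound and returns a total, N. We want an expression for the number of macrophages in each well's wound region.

The software detects whatever makes mCherry, which here means M macrophages plus D neutrophils. Thus N = M + D, and using N overshoots by D/M. One channel cannot determine two unknowns. Breeding in mpx:GFP (i114) supplies D, the cells filled uniformly by both colors, and G, the green-only cells. It follows that M = N − D, while neutrophils total G + D. Expect D/(N + G) to be roughly 0.14 for this pair, but about 0.02 with the reporter colors exchanged. Because it varies, measure D in every well.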